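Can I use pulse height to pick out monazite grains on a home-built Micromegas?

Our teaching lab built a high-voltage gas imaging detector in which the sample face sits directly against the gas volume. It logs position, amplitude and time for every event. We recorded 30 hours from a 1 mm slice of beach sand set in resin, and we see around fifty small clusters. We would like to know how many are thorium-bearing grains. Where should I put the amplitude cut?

Best answer: Use your time column, because amplitudes do not reliably separate grains from discharges. Histogram each cluster's events into about 25 equal periods. Thorium gives a constant rate, dust and electronic artifacts usually die away, and surface air pockets build for hours before leveling off. Sparse histograms settle nothing.

Pockets matter in slices over about 100 µm, and moving yours would just carry them along. That thickness guide rests on limited experience with another detector, so check it on your own by running thick and thin slices of nonradioactive sand in resin.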